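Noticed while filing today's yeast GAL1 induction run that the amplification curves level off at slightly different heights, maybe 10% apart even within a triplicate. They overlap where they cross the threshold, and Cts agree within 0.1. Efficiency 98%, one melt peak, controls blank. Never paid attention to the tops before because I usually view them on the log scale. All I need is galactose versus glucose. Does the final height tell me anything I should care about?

No, a 10% difference in final height is normal, and your run looks good. Quantification comes from the exponential phase, where your curves overlap. By the plateau, the signal reflects limiting primers or dye, product reannealing, and small differences in well volume and optics, so it says little about starting template.

With Cts within 0.1, 98% efficiency, one melt peak and blank controls, there is nothing to repeat. Height would only deserve attention in cases like these:

- A well plateaus far below its partners and also has a shallower rise or later Ct, which suggests inhibition or a loading problem.
- A change in height comes with an extra or shifted melt peak, which suggests a different product.

Go ahead with your galactose versus glucose comparison. Average the technical replicates, subtract the reference gene Ct from the GAL1 Ct, and calculate fold induction as 2 raised to the power of (glucose ΔCt minus galactose ΔCt), provided the reference amplifies with similar efficiency. Use independent cultures for error bars.

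GAL1 is so tightly repressed in glucose that its Ct there can be very late. If it falls beyond your standard curve, report the induction as a lower bound. And keep using the log view, which is the better one for setting the threshold.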